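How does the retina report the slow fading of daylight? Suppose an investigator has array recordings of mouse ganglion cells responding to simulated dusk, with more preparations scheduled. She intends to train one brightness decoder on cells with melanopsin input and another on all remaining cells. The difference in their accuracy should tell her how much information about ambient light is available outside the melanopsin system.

The decoder comparison is only as sound as the grouping. Defining melanopsin cells by responses to 10 s steps under synaptic blockade leaves roughly two thirds of the putative population among the controls, where their brightness signals are credited to ordinary cells. Their weak currents probably shape ongoing firing without generating spikes unaided. Each new preparation therefore needs two classifiers.

The first requires intact synapses. Construct a pair of lights, high and low for melanopsin, that are equivalent for both cone opsins and each bright enough to saturate rods transiently. Dark-adapt for 90 minutes, then interleave ten 10 s exposures to each with 80 s dark intervals. Accept units that fire more for the high light during the last 5 s or the 10 s afterwards (t-test, p < 0.0025), unless the opening 0.5 s shows an equivalent gain. Early differences across many units suggest mismatched or dim stimuli. Record the dusk responses before drugs as well.

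For the second, superfuse 80 µM DNQX and 130 µM DL-AP4 until 500 ms flashes are ineffective. Give ten 10 s pulses of 460 nm light, spaced by 90 s, at about 15.7 log melanopsin-effective photons/cm²/s. Move a 10 s window from onset through 15 s after offset, accepting units whose peak exceeds the 10 s prestimulus baseline (p < 0.0025).

**Train the melanopsin decoder on the union of these sets.** They share few members, so neither can confirm the other. Blockade probably favours M1 cells, while spectral-only units are presumed non-M1, without proof of subtype or intrinsic photosensitivity. The remainder merely lack detected input and may include weak types such as M5.

Because laboratories have had mixed results, validate the classification in melanopsin-knockout tissue. Perhaps a third of positives could be false, so tighten thresholds against that control and see whether the decoding conclusion survives.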